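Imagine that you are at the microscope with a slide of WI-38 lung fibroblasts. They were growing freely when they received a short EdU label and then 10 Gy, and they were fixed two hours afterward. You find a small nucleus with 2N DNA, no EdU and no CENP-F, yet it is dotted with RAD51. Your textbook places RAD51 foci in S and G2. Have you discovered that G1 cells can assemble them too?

Ask how old that cell is. It may have been born an hour ago, from a mother irradiated in G2 or mitosis. Checkpoints leak, and breaks can travel into both daughters. The mother was no longer copying DNA, so your EdU missed her. You have named the phase correctly and could still be wrong about the entire signal.

So you close the route through mitosis. Give a parallel culture nocodazole, initially 50 ng/mL, an hour before irradiation, and leave it there until you fix. Include a vehicle culture and a sham for each. Make sure the blocked sham has no anaphases or telophases, set aside early S, mitotic and 4N cells, and subtract each sham from its irradiated partner.

Do the G1 foci go away while S/G2 cells still make theirs? Then they probably arrived by division. Do they stay? Then you have support for recruitment in G1. We have only slim evidence on how widespread carry-over is, which is why you run this control in your own cells.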